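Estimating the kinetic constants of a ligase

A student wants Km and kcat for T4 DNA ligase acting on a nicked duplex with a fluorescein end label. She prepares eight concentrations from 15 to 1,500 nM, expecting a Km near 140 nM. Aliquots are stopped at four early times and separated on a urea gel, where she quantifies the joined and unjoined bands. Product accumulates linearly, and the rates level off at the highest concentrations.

The natural first move is to fit every concentration to v = Vmax[S]/(Km + [S]), and here that is correct. Restricting the range becomes necessary when rates come from a molecular beacon whose brightening lags at high concentration. This student counts product in separated gel bands, so no such delay enters her measurements. She should multiply each fraction joined by its substrate concentration, take slopes against time, and fit all eight rates. The highest points usefully anchor Vmax, and dividing Vmax by enzyme concentration gives kcat.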